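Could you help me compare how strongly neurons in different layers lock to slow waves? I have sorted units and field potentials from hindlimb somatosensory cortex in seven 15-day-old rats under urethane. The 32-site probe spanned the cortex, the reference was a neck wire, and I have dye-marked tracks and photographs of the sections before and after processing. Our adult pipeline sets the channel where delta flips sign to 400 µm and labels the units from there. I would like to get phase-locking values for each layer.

Redo the layer labels first. At this age, delta reverses gradually at about 750–900 µm, in layers IV–V. Calling that channel 400 µm would shift every unit 350–500 µm upward, so some layer V neurons would be counted as superficial.

Your pups already have roughly adult layer thicknesses, so rescaling for size will not help. What they lack are the strong middle-layer synaptic sinks that give adults a reversal in layers II–III and peak negativity in layer V. Their dominant generator is in layer VI, and its return currents make the upper layers positive.

1. Express every contact's position as depth below the pia. Keep the neck reference, because a nearby one distorts the profile.
2. Calculate the mean squared voltage at 0.5–3 Hz on each channel. Find the trough and check that simultaneous waves have opposite signs above and below it. Report the median depth and spread across pups. Expect weak signals, a broad minimum and sometimes no clear deep peak.
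3. For doubtful profiles, calculate current source density, proportional to −[V(z+h) − 2V(z) + V(z−h)]/h², where z is depth and h is contact spacing. The sinks should be mainly deep.
4. Divide histological depths by √(section area after processing/area before), and label each unit from the corrected track and layer boundaries. Use the reversal as a marker only once you have calibrated it against these sections.
5. Take delta phase from a layer VI contact, at roughly 1,500–1,600 µm, after confirming its position and negative waves. A contact at 1,000 µm may be nearly flat and give unreliable phases.
6. Calculate locking for each unit against that signal, then summarise by layer within each pup.

These expected depths rest on few animals, and the layer VI figure is an anatomical estimate, so let your own tracks settle any disagreement.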